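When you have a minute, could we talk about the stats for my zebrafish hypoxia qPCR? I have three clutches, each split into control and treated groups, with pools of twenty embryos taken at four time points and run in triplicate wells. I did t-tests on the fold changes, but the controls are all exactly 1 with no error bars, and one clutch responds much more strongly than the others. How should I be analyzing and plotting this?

Do the statistics on ΔCt values, with clutch as a blocking factor, and save fold changes for presentation. Your controls are all 1 because each was divided by itself, which hides their variation and makes an ordinary two-sample t-test inappropriate.

Average the triplicate wells, then subtract the reference Ct from the target Ct for each pool. That gives 24 values per gene, with three independent clutches as your biological replicates. Check that your reference is stable across both hypoxia and development, ideally using two, and avoid gapdh because it can respond to hypoxia.

Fit treatment, time and their interaction, plus clutch. In R, use lm(dCt ~ clutch + treatment * time), with all three as factors. Then use emmeans to compare treated with control at each time, applying Holm correction across the four comparisons. The interaction asks whether the response changes over time.

That model assumes a shared response across clutches, so your strong responder needs a look. It may be less striking on the log scale, where eightfold and sixteenfold are only one cycle apart. If it remains consistently stronger, use a two-way repeated-measures ANOVA with both factors matched by clutch, which Prism can do. This tests treatment against variation in the clutches' responses, though power will be low. Keep that clutch unless you find a technical fault, checking its oxygen records, staging and whether unusually low control expression inflated the ratio.

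Plot log2 fold change (control ΔCt minus treated ΔCt) against time, with a colored line for each clutch, the mean and its 95% confidence interval, and a reference line at zero. To show control variation, add a panel of negative ΔCt for both groups, joining the paired points. Report fold changes by raising 2 to the mean log2 change and its confidence limits.

If the result is borderline, plan a follow-up with about six clutches, since more wells will barely help.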